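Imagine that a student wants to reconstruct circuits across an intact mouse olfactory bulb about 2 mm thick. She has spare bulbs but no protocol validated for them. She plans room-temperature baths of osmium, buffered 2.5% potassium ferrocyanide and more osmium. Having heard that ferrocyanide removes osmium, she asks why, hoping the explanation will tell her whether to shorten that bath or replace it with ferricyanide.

**1. Why is osmium lost?**

The chemistry is unknown. What is known is that loss advances from the surface and increases with time, and that very prolonged exposure can disintegrate tissue. She must choose by staining results.

**2. Which bath should she choose?**

She should keep ferrocyanide. Ferricyanide avoids the washout, but tracing depends on membrane contrast, where it has not been shown to be equivalent. Shortening the bath to 90 minutes can leave gradients at this thickness, interrupting traces. A 17–22 hour bath followed by more osmium can give uniform, strong contrast despite the loss.

**3. How should she settle the duration?**

She should fully process matched bulbs that differ only in ferrocyanide time, trying 1.5, 6, 12, 18 and 24 hours, and compare outer layers with cores by electron microscopy. For faint cores, she confirms osmium penetration and tries longer. For pale or damaged outer layers, she checks the later osmium bath and tries shorter. She then uses a time that makes both regions traceable, switching protocols if none does.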